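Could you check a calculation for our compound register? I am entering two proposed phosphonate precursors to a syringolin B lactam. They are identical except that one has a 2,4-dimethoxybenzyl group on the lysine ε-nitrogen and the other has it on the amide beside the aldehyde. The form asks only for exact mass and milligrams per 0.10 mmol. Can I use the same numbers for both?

Yes, because these isomers share a molecular formula. Their difference matters when you choose one to cyclize: the ε-substituted type closes in roughly 80–90% yield in solution with Cbz protection, while the other placement is known to defeat closure of a phenylalaninol-derived precursor. Your form asks only about mass, which position cannot change.

Add 150.0681 Da to the unsubstituted precursor's monoisotopic mass and 150.18 g/mol to its molar mass. Multiply the new molar mass by 0.10 to get milligrams, and enter the same values in both records.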